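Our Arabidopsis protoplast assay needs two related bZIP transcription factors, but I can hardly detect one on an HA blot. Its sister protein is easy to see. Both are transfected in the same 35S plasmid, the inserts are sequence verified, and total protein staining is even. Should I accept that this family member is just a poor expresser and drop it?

Put both genes into a second plant vector with a different 5′ untranslated leader before you drop either. Expression depends on the pairing of vector and coding sequence, so an identical backbone can penalize one relative and largely spare the other. Elsewhere, the two might accumulate equally. Sequencing and even loading cannot exclude that.

Read the maps between promoter and ATG, since differently named plasmids may share a leader. Keeping 35S is fine. Retain the HA tag and immediate start codon context.

Transfect one protoplast batch with the old and new constructs in separate tubes, using two or more preps of each. Dilute the extracts to find the quantifiable range, correct HA for total protein, and work out faint factor / abundant factor for each plasmid type. Repeat with fresh batches.

If that ratio climbs toward one, the poor expresser label was undeserved and you have a usable construct. If it stays low, look at transcript levels and protein decay. This effect is sparsely documented and I cannot say how often it occurs in plants, but this will check your pair.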